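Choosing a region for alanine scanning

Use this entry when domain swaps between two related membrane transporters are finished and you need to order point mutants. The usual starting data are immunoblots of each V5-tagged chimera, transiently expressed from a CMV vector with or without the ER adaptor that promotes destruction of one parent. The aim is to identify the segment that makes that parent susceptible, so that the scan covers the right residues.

Each band reflects a balance between synthesis and removal by a limited supply of cellular ubiquitination and extraction factors. A highly expressed chimera can outrun that supply, look resistant and send the scan to the wrong segment.

1. Transfer parents and chimeras to a moderate promoter, such as SFFV U3, and verify expression in your line. Additional adaptor cannot relieve a downstream bottleneck.
2. Set transporter doses first, trying 50 to 500 ng per six-well dish well with total DNA equalized. Favor the lowest quantifiable signal to minimize the load.
3. Divide each plus-adaptor/minus-adaptor ratio by that of an unrelated V5 protein in the same backbone. This corrects for general expression effects.
4. Confirm that this value has stopped falling as expression decreases. Evidence for the promoter effect is limited, so retain CMV constructs that pass.
5. Adjust the adaptor next, since too much can erase the difference between the parents.
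6. Chase the decisive chimeras beside the susceptible parent to establish turnover. Scan the segment that carries susceptibility under these conditions.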